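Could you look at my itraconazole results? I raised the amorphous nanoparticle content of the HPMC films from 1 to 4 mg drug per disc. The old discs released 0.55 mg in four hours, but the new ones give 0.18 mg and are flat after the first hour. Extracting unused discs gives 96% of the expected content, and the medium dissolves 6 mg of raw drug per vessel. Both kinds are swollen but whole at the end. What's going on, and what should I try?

My best bet is that drug is precipitating inside the swollen gel. At high loading, amorphous particles can dissolve faster than drug escapes, so supersaturation builds until it precipitates, even in HPMC. That fits the one-hour stall and intact discs, but needs confirming. Low content and bulk saturation are ruled out, and a simple diffusion limit wouldn't explain fewer milligrams from more drug.

First extract the spent discs. Finding about 3.8 mg confirms retention. Then compare both loadings, dry and after an hour's soaking, by polarised microscopy and XRD.

1. Crystals appearing only after soaking point to precipitation in the gel, though an amorphous precipitate won't show. Try a faster-disintegrating matrix, such as hydroxypropyl or pregelatinised starch, at 4 mg, rechecking uniformity and storage crystallinity. Plasticiser changes or small polymer additions are unlikely to rescue it. Replacing some HPMC with HPMCAS is a second option if your medium is near neutral.

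2. Crystals in dry discs point to processing, so shorten the wet time and dry thinner layers.

3. Clumps in dry discs without crystals suggest aggregation during casting. Redisperse the powder thoroughly before adding HPMC, include a stabiliser such as poloxamer 407 or TPGS at around 10% of drug weight, and restore the original drug-to-polymer ratio.

4. If neither appears, the gel barrier may contribute, especially if the discs are thicker. A rapid burst after mashing a spent disc supports this. Use starch or lower-viscosity HPMC, or add 10 to 20% mannitol.

If the spent discs hold much less, look for shed particles on your filters.

Next, cast 2 and 3 mg discs to find the limit. The fallback is a larger area of the original film.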